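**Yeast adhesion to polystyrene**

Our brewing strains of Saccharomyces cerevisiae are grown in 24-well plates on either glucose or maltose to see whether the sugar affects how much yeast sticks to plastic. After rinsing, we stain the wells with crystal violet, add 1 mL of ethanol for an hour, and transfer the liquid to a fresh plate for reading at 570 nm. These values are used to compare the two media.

Yeast layers grown on different sugars might release different proportions of their stain into ethanol, making unequal layers read alike. Evidence for this comes from bacteria on glass and is limited, so check your own plates.

1. Save and drain the culture plate, because rereading the transferred liquid cannot reveal dye left in the wells.
2. Pipette 1 mL of 10% (v/v) acetic acid into every well, even those that appear clear, and leave it for an hour to release retained stain.
3. Measure this extract at 570 nm against acetic acid. If any wells stay violet, extract all wells again until readings near background, so that both media receive equal handling.
4. Convert readings to mass using blank-corrected absorbance × dilution factor × volume / standard slope. Use yeast-free wells of each medium as blanks and separate standards for each solvent, since their absorbances are not interchangeable.
5. Compare each fraction and the total between sugars. If ethanol recovered unequal shares, base your conclusion on totals.
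6. Count cells independently before claiming that more yeast adhered, because extracellular material stains too.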